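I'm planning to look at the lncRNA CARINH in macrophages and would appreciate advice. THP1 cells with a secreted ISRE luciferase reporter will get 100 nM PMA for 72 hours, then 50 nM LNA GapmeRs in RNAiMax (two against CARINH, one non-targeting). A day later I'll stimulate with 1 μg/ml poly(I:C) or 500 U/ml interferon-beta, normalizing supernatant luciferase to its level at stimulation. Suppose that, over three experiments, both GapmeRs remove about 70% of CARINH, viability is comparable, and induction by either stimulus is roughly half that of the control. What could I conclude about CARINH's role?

Let's trace the signal. Poly(I:C) activates IRF3 and induces interferon, while added interferon-beta enters directly at its receptor. Both drive ISRE transcription, and the luciferase is translated, secreted and accumulated before we divide by its starting level.

That denominator deserves a look, because macrophages can sense transfected oligonucleotides and release luciferase before stimulation. However, our control receives the same lipid, chemistry and dose. To halve induction through the denominator alone, two different CARINH sequences would each have to double the baseline relative to that control. That is unlikely, as is both independently desensitizing the cells, and our raw starting readings will show any baseline shift.

Could luciferase instead be lost on the way out? Comparable viability argues against losing the producing cells, and differences in cell number or general secretion largely cancel within each well. Luciferase left over from before stimulation adds one to each ratio, which slightly understates the difference. We would need a twofold output defect that appears only after stimulation and with both GapmeRs, and nothing points to that.

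We can reasonably conclude that CARINH expression is needed for full ISRE-driven responses in THP1 macrophages, with 70% depletion costing about half the induction. Because supplied interferon-beta does not bypass the defect, at least part of its contribution lies in responding to interferon. Whether it also affects interferon production, and whether the RNA itself or its transcription matters, remain open. Measuring its neighbour IRF1 and a few endogenous interferon-stimulated transcripts would be the natural next step.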